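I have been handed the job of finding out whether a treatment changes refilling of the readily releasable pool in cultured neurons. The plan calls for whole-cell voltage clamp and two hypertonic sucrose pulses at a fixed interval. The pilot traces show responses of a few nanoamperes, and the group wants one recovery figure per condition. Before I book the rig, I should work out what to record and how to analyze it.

Ordinarily I would call second charge over first charge the fraction refilled, but that assumes the recording stays the same. Sucrose can itself push access resistance up, so the second response loses driving force and recovery looks too low. Resistance might double by a pulse 40 s later. That figure has little evidence behind it, so measuring it here is my priority.

1. I will place a 5 mV hyperpolarizing step about 100 ms before each pulse and divide the voltage by the peak capacitive current. Readings taken only at break-in and at the end could hide a temporary rise.

2. I will decide exclusion limits now, use compensation where it is stable, and report both resistances and their ratio for each condition.

3. I will calculate each response's voltage error as I × R, where R is the uncompensated resistance. For example, 2 nA through 15 MΩ loses 30 mV, much of a 70 mV driving force, V. Wherever the error is appreciable, I will correct each point as I/(1 − I × R/V), using magnitudes, then subtract the steady state and integrate. This only tests sensitivity, because it assumes a linear conductance and overlooks dendritic errors and changes within a pulse.

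4. I will plot recovery against the first peak multiplied by the resistance rise. If it slopes downward, I will see whether partial block with a slowly dissociating receptor antagonist lifts the ratio.

5. I will record both conditions identically and confirm that their resistances change similarly. I must compare amplitudes too, since the same rise penalizes bigger currents more.

The figure I hand back will be relative recovery of sucrose-evoked charge at our interval. To claim an absolute fraction, I would additionally need complete depletion and no residual desensitization or chloride shift.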